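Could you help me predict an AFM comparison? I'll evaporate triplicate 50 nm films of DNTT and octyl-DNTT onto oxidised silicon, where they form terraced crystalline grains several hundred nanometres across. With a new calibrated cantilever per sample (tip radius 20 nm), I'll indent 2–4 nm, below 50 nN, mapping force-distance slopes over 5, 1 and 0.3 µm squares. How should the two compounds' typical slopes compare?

Both molecules stand roughly upright on oxidised silicon, so your tip presses across the molecular layers. In DNTT it loads closely packed aromatic cores, whereas in octyl-DNTT it also loads compliant alkyl layers in series with those cores. That should lower the out-of-plane modulus.

Surface shape could confuse this, because a tip on a step edge loses contact area, while one in a crevice can touch both walls and appear stiffer. However, a 20 nm tip indenting 2–4 nm has a contact radius of only roughly 6–9 nm, against grains several hundred nanometres across. To shift the median substantially, edges would have to affect something approaching half the pixels, which would need terraces only a few tens of nanometres wide. More likely, they will appear as lines in the maps and tails in the histograms. Your 0.3 µm scans will let you select flat terrace interiors and confirm this.

The silicon support will raise the apparent stiffness by perhaps 10–20%, but it does so for both films and shouldn't reverse their order. Cantilever differences matter more for raw slopes, because the lever and contact act as springs in series. Subtract each lever's bending using its calibration, and compare at the same force or depth.

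I expect octyl-DNTT to give lower typical slopes than DNTT, with the same ordering at all three scan sizes and the cleanest separation on flat terraces. The exact gap needs measuring. As a rough guide, if the octyl film has half the modulus, its corrected slope would be about 0.63 times that of DNTT at matched force, or half at matched depth. Uncorrected force-distance slopes will lie closer together.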